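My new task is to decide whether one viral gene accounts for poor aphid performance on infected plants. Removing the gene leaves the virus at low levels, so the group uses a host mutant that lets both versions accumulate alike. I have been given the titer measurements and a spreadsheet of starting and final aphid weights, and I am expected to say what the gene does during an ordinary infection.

What can a weight actually tell me? It registers refusal to eat and harmful food in the same way. Since the host mutant might shift aphids from one problem to the other, identical columns could conceal a large effect of the gene. Resemblance to ordinary infection would not certify the mutant either.

I will request six groups, covering mock, complete virus and deletion virus in each host. For each, I want electrical penetration graphs lasting 12 hours, plus nymph growth rates before and after a move onto uninfected wild-type plants. Mocks of the same genotype, moved likewise, supply the baseline.

Curtailed phloem feeding with restored growth after the move will count as deterrence. Sustained feeding with a lasting growth deficit will count as probable toxicity. I will not force mixed results into either category.

Then I can see who matches the complete virus in the normal host. A match from the deletion virus means the gene is not a required trigger. Something new from the complete virus, confined to the mutant, is a latent activity and cannot explain ordinary infection.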